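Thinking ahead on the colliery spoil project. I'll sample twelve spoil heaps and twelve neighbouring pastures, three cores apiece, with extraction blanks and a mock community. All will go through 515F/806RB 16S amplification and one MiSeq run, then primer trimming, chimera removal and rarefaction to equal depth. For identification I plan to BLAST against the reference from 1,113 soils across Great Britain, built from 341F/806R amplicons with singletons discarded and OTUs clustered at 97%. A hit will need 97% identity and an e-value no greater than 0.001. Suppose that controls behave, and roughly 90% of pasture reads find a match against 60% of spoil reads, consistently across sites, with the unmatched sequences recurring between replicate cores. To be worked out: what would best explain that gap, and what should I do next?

Consider life for a bacterium in your spoil. It may face acid from pyrite oxidation, dissolved metals, drought and little usable carbon. Those conditions favour organisms that a broad national survey would seldom meet, and whose occasional reads might be discarded as singletons. After coring, it could grow or die in a warm bag, but storage would have to transform the community to make 30% more reads unfamiliar. With prompt chilling and freezing, that is unlikely.

Once it is lysed, its gene meets different primers from those behind the reference. Could that lose the match? Your V4 fragment lies within the V3–V4 region, so it should align along its length, and 90% matching in pasture shows that it does. Your primers do recover archaea better than 341F, which could matter in acidic spoil. They would need to make up nearly a third of spoil reads to explain the whole gap, however. A smaller contribution is more plausible, and classification will reveal it. Recurrence between cores, clean blanks and a sound mock also argue against errors or contamination.

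The best explanation is that spoil holds real taxa that the reference under-represents. Next, classify the unmatched sequences against SILVA or GTDB, tally archaea and organelles separately, and require near-full-length alignments, since your e-value cutoff alone permits short ones. Then relate the unmatched fraction to pH and metals. Keep those sequences in your community analysis, and describe them as absent from this reference, which needn't mean new to science.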